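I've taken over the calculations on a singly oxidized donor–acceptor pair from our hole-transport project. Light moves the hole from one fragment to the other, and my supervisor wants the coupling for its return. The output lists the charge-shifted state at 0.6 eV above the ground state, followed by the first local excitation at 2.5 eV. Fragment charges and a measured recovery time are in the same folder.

A return to the ground state makes me pause, since that is where two-state fragment charge difference can overshoot by a factor of 30 to 100. The trouble arises when local excitations lie within a few tenths of an electronvolt of the charge-transfer state. They mix in and distort the off-diagonal charge element, and the energy gap then scales up the distortion.

Is anything close enough to do that here? The first local excitation is 1.9 eV above the upper state of my pair and 2.5 eV above the lower. The two are well isolated, so I'll proceed with the standard calculation.

From the donor-minus-acceptor charge matrix I need the two diagonal entries and the one connecting them. Then |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], where ΔE is 0.6 eV. Provided the coupling is weak and the hole localized, I can turn that into a Marcus–Levich–Jortner rate.

Published experience with the pairwise approximation is uneven, so I'll make my routine comparison with the recovery time, remembering that it tests my energetics as well.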